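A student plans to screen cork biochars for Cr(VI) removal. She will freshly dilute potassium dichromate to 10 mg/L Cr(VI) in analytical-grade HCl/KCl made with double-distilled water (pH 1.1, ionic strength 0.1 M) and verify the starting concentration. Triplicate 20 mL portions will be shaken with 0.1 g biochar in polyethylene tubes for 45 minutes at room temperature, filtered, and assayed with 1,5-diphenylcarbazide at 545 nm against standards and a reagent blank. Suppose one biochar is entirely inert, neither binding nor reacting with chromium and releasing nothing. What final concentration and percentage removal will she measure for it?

Cr(VI) is a strong oxidant in acid, and diphenylcarbazide detects only that oxidation state, so any reduction by the medium would be counted as removal even with an inert char. The candidate reductant here is chloride, at about 0.1 M.

Could it consume a measurable amount? The Cr(VI)/Cr(III) potential falls from about 1.33 V under standard conditions to roughly 1.2 V at pH 1.1, while oxidising this much chloride to chlorine takes roughly 1.4 V. The reaction is also extremely slow in cold, dilute acid. It becomes important in concentrated or hot hydrochloric acid, far from 45 minutes at room temperature in this solution. Analytical-grade reagents and double-distilled water supply very little other reducing material compared with about 0.2 mM chromium, and polyethylene takes up a negligible amount over this time. The solution is also fresh and its starting concentration verified, so there is no earlier loss to mistake for removal.

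The filtrate will therefore contain essentially all the Cr(VI) she added. Diluted into the assay's working range, for example 20-fold to 0.50 mg/L, it will give the same absorbance as the starting solution treated in the same way.

She will measure a final concentration of about 10 mg/L, and a removal of 100 × (10 − 10)/10, or about 0%. Individual replicates may fall a few percentage points either side of zero through ordinary pipetting and photometric error.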